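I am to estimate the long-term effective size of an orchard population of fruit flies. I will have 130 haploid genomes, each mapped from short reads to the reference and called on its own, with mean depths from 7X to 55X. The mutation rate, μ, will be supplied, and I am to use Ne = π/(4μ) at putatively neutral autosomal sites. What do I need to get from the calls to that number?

Any bias in π passes straight into Ne. Requiring calls in all 130 genomes would discard most variation, because sites with missing calls are disproportionately variable. Shallow genomes also understate distances.

I'll quality-mask each genome and divide each pair's differences by the sites called in both, including invariant ones. Then I'll plot pairwise and reference distances against depth, with and without that requirement. If it lowers per-site diversity or pulls genomes toward the reference, it goes, however flat the trend. My π will come from genomes beyond where the unfiltered curve levels off.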